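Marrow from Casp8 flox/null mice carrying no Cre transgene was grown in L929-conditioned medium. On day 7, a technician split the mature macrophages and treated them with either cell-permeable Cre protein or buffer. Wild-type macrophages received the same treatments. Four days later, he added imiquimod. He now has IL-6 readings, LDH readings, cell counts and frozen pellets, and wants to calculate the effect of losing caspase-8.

Each reading reflects three successive events: progenitors become macrophages, some macrophages lose the gene, and the surviving cells secrete cytokine.

Trouble can arise when the first two overlap. With LysM-Cre, one excision in a flox/null progenitor may remove caspase-8 while it is still essential, favoring escapers. Flox/flox donors and 100 ng/mL recombinant M-CSF are worth piloting in that setting, although outcomes differ across laboratories.

Here, Cre first arrived on day 7. Every progenitor retained a working allele, so differentiation could not select against deletion. The existing genotype and medium are appropriate, and the ordinary paired analysis follows.

For each mouse, divide IL-6 per viable cell after Cre by the corresponding buffer value. In flox/null cells, that ratio contains both gene loss and the effect of Cre treatment. In wild-type cells, it contains only the latter. Dividing the first group's geometric mean ratio by the second's estimates the effect of deletion.

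As with any knockout, he should verify loss by PCR and immunoblot and use LDH to assess accompanying death.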